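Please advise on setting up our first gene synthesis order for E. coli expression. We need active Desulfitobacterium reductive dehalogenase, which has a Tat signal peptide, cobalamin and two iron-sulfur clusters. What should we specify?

I'd order the mature catalytic subunit (RdhA) without its Tat signal peptide, codon optimized for E. coli, for cytoplasmic expression. Locate the cleavage site with SignalP, check it against mature PceA, and add a start codon. Keep the C-terminal region intact, since it binds both clusters.

Specify a TEV-cleavable N-terminal His or Strep tag, a stop codon, and sequence-verified delivery in a trc vector, which needs no T7 polymerase. Also order the chaperone from the same gene cluster (RdhT, or PceT), untagged and with its own ribosome binding site, as it can greatly improve solubility. Omit the RdhB membrane anchor.

If available, choose a host with improved cluster assembly, such as an iscR deletion or Suf-restored strain. Otherwise start with DH5α, which can give considerably more activity than plain BL21(DE3), perhaps because slower synthesis lets cofactor insertion keep pace. This may vary by enzyme, so compare lysate activity from both.

E. coli cannot make cobalamin from scratch and native uptake gives only partial loading, so obtain a btuCEDFB uptake plasmid such as pBAD42-BtuCEDFB or, for DH5α, high-copy pRSFDuet-BtuCEDFB. The latter is nominally T7-driven but can improve loading even without T7 polymerase. Before ordering, check that all origins and resistance markers are compatible.

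For the first trial, supply about 2 µM hydroxocobalamin, 50 µM iron and 150 µM cysteine, inducing uptake early with 0.2% arabinose if using pBAD42. At an OD near 0.8, seal, purge and induce with 1 mM IPTG overnight at 15 °C. Lyse anaerobically and assay with reduced methyl viologen.

If the budget allows, add a trigger factor fusion as insurance against insolubility. Should both constructs be inactive, the corrinoid producer Shimwellia blattae is an established fallback host.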